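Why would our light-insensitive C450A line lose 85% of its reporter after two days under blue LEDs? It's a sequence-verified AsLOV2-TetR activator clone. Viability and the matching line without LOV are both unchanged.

My best bet is that your C450A protein is still switching, especially if light also turns off your wild-type construct. The mutation prevents the normal cysteine adduct, but the flavin can still be photoreduced, which may signal through Gln513 to the Jα helix. Over two days, even dim light can then have a large effect on a reporter. The unchanged line without LOV argues against general toxicity, heating or reporter bleaching.

I'd make Q513L (full-length phototropin numbering) as your dark-state control, since it disrupts that relay. Another C450 substitution, such as C450V, blocks the same step and can also keep switching. How well these mutants lock varies between constructs and labs, so check Q513L in yours. Its dark/light ratio should be near one after subtracting the background of plain cells. Its output should also resemble wild type in darkness, since a dead protein ignores light too.

The other possibility is damage. Without the cysteine, excited FMN makes more singlet oxygen, which is the principle behind miniSOG. That can inactivate the attached TetR or promote its degradation while leaving the cell healthy.

To separate them, run C450A, wild type and the line without LOV in darkness, at your current dose, and at a tenth of it. Blot for the fusion and measure reporter mRNA at about 6 and 24 hours, since reporter protein will lag. Loss of the fusion, smearing or crosslinked bands would support damage. Intact protein with transcription resuming promptly in the dark would favour switching, though oxidised protein can look normal on a blot and is replaced over time. Include a second clone or a pool to exclude a peculiarity of this one.

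Fewer photons may help with either. Try about 1 mW/cm² for 2 seconds every 30 seconds, then adjust to the lowest dose that fully switches wild type. Its adduct persists for tens of seconds, so it should keep most of its response while the side reactions fall.

If no dose separates the two and Q513L doesn't lock your fusion, use wild type in the dark and the illuminated line without LOV as your controls.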